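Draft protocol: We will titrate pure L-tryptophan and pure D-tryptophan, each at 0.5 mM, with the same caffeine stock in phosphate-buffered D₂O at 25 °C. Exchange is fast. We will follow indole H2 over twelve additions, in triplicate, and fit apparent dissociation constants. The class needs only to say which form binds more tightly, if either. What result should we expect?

Comments: This comparison rests on one probe out of several, and repeats that keep an analytical choice fixed conceal its influence. Evolutionary dates, for instance, can move far outside their intervals when the sequences are processed differently. In weak-binding NMR, switching protons can change an apparent constant enough to reverse a ranking.

For that to happen, however, the choice must affect the two molecules differently. These are mirror images, and caffeine and the solvent are achiral. H2 may well disagree with another ring proton, but it must do so identically in both forms. Expect a tie within experimental error, and proceed as drafted.

1. Run both sets of titrations under matched conditions.
2. Fit H2 in each with the same binding model.
3. Compare the apparent constants using the replicate intervals.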